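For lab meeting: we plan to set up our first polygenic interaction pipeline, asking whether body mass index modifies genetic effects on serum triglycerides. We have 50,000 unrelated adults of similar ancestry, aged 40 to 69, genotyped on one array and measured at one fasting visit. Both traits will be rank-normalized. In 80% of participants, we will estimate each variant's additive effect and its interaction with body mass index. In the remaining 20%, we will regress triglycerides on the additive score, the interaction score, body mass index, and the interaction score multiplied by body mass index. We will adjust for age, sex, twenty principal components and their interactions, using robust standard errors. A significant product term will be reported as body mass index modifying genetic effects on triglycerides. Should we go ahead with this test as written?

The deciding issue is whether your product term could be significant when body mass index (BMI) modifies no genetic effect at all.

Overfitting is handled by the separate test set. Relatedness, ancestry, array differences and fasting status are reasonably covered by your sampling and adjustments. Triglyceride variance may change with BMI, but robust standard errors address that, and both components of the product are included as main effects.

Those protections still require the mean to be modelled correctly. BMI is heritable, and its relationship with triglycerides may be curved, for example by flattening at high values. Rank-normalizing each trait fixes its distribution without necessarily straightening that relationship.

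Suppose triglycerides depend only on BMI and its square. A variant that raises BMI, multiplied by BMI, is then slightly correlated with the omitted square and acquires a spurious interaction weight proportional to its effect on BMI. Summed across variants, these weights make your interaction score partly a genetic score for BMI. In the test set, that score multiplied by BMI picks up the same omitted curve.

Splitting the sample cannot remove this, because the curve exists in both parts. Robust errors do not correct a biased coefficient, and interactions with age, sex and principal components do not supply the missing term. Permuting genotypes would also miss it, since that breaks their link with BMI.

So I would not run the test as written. A spline would absorb the curve, but could measured BMI bring anything else into the product? Nothing in one visit fixes the direction. Suppose triglycerides modify genetic effects on BMI, so that BMI contains a genetic value g multiplied by triglycerides. Your scan would pick up the variants behind g, and the product would contain roughly g squared times triglycerides. That predicts triglycerides by construction, in any sample and with any standard errors.

The product therefore needs a version of BMI without that term. Run an additive scan of BMI in the 80%, build its polygenic score in the 20%, and multiply the interaction score by that. Keep the additive score, interaction score and flexibly fitted measured BMI as main effects. Then swap the traits, repeat everything and correct for two tests.

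The score captures only part of BMI, so simulate each one-way interaction on your genotypes to check power and false positives. Significance in just one direction supports that direction if both tests have reasonable power, without proving causation. I am confident that the original test is vulnerable, but cannot tell whether reversal occurs in your cohort.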